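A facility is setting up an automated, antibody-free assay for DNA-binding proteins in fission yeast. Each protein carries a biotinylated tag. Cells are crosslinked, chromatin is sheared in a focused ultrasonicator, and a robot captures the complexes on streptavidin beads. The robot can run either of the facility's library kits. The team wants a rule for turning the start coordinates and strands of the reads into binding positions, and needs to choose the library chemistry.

Let a protein be crosslinked at position x. Whether an antibody or streptavidin captures it, the attached fragment runs from a break at x − a to another at x + b, with a and b positive. Forward reads therefore start at x − a and reverse reads at x + b.

If shearing is roughly symmetric, the strands form mirror-image lobes with modes F = x − d/2 and R = x + d/2. Hence d = R − F and x = (F + R)/2. Shorter fragments narrow the lobes and sharpen the estimate.

This requires every sequenced fragment to span x. On-bead Tn5 makes new cuts and probably holds the pieces together, so pieces lying wholly to one side survive washing. A piece on the right contributes a forward start on the wrong side, and one on the left does the same for reverse starts. Tn5 can also favor long molecules and particular sequences. Resolution worsens, and no fixed shift can undo the mixing.

The robot should therefore ligate adapters to the sheared ends. Shear consistently short, capture, release the DNA by reversing crosslinks, and purify. End-repair, A-tail, ligate with T4 DNA ligase and index by PCR. Remove adapter dimers while retaining short inserts, and sequence paired-end to measure their lengths.

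Test the spanning assumption in a pilot, since the evidence covers few factors and the mechanism is unproven. Plot each strand's starts around strong, isolated motifs over 200 bp and 2 kb, the wider view revealing shoulders. After subtracting background, compute S = (forward starts on the left + reverse starts on the right)/(all starts in the window). Spanning fragments give S near 1, while complete mixing gives 0.5.

Read d from the plots, move forward starts right and reverse starts left by d/2, smooth, and take summits. Use summit-to-motif distances and replicate agreement to set a tolerance, and leave more closely spaced motifs unresolved.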